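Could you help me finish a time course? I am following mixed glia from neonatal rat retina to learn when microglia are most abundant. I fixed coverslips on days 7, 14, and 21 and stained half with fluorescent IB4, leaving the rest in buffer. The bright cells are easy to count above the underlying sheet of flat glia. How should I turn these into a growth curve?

Build the curve from your reserved coverslips, stained for Iba1, IB4, and nuclei. At each age, count nuclei in Iba1-positive bodies across at least ten random fields and plot their density. Plot round, IB4-bright cells separately. Lectin can miss ramified microglia against underlying glia, so if cells branch as the cultures mature, your present counts could fall without any cells being lost. This has been described only qualitatively, in cortical cultures. Check it in retina by scoring the lectin first, then seeing how many additional cells Iba1 reveals.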